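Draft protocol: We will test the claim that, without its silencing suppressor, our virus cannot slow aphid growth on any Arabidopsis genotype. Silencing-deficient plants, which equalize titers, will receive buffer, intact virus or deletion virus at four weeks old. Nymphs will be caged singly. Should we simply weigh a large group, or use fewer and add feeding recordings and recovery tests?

Comments: This pairs a deletion with an endpoint, so an alternative route could preserve the outcome. A bacterium missing an antibiotic gene can similarly still protect roots, probably by borrowing an intermediate. Here the host mutation may exchange deterrence for toxicity, which would mislead anyone inferring a shared mechanism from equal weights.

Your claim, however, is that no slowing occurs without the suppressor. Slowing by either route refutes it, so identifying the route cannot change the verdict. Choose weighing.

1. Verify infection and titers.
2. Weigh at least 24 day-old nymphs per treatment before and after five days.
3. Reject the claim if relative growth rate is reliably lower with the deletion virus than with buffer.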